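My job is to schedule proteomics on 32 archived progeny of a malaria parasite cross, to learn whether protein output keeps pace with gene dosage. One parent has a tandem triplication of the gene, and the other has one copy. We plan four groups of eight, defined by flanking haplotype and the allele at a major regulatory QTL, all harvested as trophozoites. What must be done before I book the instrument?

Those group labels record where a chromosome segment came from, yet I mean to read them as how many genes it holds. Repeated units can be dropped or added with no trace in the flanks, so the label can outlive the dose.

Any "triplicated" clones that have slipped to one copy would lower their group's mean protein level. I might then announce that the parasite buffers extra copies, when the copies simply aren't there. I don't know how stable this particular array is.

So quantitative PCR goes first on the calendar, and I'll spread the 32 over the available combinations of measured copies and regulatory allele. Each harvest will be split, with a portion kept for a recount. Those final counts go into the model, with a separate dosage slope for each regulatory allele.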